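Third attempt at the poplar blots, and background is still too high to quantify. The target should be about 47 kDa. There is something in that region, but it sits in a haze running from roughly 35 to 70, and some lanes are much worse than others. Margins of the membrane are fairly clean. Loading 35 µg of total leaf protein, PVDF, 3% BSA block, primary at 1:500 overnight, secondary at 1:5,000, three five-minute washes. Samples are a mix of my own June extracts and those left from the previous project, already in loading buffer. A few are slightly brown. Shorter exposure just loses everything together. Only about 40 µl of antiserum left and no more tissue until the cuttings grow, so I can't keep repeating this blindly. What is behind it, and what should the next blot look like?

My best bet is oxidized poplar phenolics, which make proteins smear and bind antibodies nonspecifically. Clean margins and variation between lanes point to the samples, although concentrated antiserum and heavy loading probably add to it. Check your existing blots first: if the brown or inherited extracts are the worst, that supports sample damage. Spent reductant in the old loading buffer may also contribute, since Rubisco large subunit (50 to 55 kDa) can give more nonspecific signal when unreduced.

Next, run a small test with one good and one bad extract at 10 and 20 µg, adding fresh DTT, heating at 70°C for 10 minutes and spinning hard. Include a methanol/chloroform precipitated aliquot of each, which removes free phenolics but cannot reverse crosslinking. Load the set twice, stain with Ponceau and cut the membrane in half. Photograph the stain so you can check that your band is distinct from Rubisco before quantifying.

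Block in 5% milk in TBST. Give one half primary at 1:2,500 overnight (2 µl in 5 ml) and the other none. Use secondary at 1:20,000 on both, with four ten-minute washes after each antibody. Save the diluted primary for reuse.

Haze without primary implicates the secondary or the extract itself, so try another secondary. If only the bad extract stays hazy, exclude samples like it from quantification. If both do, and only with primary, try 0.5 M NaCl in the washes.

Should nothing clear, save the serum for the cuttings. Grind young leaves frozen with PVPP, then use phenol extraction with a reducing agent and ammonium acetate/methanol precipitation.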